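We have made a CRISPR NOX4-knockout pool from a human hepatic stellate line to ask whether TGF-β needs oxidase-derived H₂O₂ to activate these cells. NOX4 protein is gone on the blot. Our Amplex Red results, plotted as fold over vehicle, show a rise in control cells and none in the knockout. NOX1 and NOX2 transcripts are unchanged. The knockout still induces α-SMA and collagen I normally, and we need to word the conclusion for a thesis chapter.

Data like these can arise when a knockout already makes extra H₂O₂ at rest. NOX1 can sustain that output with no change in its own expression, while p22phox, the subunit shared by NOX1–4, rises. Dividing each genotype by its own vehicle sets both baselines to one and hides the difference.

1. Compare absolute rates first, because this matters most. Assay both genotypes with vehicle or 2 ng/mL TGF-β1 for 24 hours, and calculate rate = H₂O₂ / (mg protein × hours). Low, flat knockout output indicates depletion. High, flat output suggests another source.
2. Profile all other NOX and DUOX isoforms, CYBA (p22phox), NOXO1, NOXA1, RAC1 and the NOX2 partners, confirming changes by immunoblot. Partners set activity, so every detectable isoform remains a candidate.
3. Treat the knockout with diphenyleneiodonium, starting near 2.5 µM. Read H₂O₂ at 24 hours and markers at 48 hours. Loss of both suggests another oxidase. Check viability and confirm genetically, since the drug also inhibits other flavoproteins.
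4. Silence the candidate, usually starting with NOX1, by siRNA in the knockout. Require both H₂O₂ and marker induction to fall. Work transiently because stable double knockouts may be unobtainable, for technical or biological reasons.
5. Run single and combined knockdowns in unedited cells and a second line. If only the combination blocks activation, the redundancy is not merely an adaptation to editing.

Report redundancy if these tests agree. Until then, write that NOX4 loss was insufficient to block activation. Consider oxidase independence only if activation persists with output demonstrably suppressed.

Evidence for the raised baseline is thin and results differ between labs, so check it in our own pool. That p22phox drives the extra activity is a hypothesis, which you can test by lowering it to control levels.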